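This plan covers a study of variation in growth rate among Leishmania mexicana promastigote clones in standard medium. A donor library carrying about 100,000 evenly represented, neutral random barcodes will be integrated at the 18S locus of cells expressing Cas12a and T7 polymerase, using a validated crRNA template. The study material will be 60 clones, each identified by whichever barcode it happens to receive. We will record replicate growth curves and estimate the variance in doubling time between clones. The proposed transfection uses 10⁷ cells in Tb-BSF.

The transfection will proceed in Tb-BSF as proposed, because the number of founders required is set by the clones we will analyze.

Buffer choice would matter if every barcode had to be represented many times. Covering this library even 50-fold would take five million transfectants, far beyond the practical reach of routine Tb-BSF cuvettes. That would justify pairing Cas12a cutting with the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient, and loading 10⁸ cells per cuvette.

Here, any 60 distinct barcodes will serve, and losing the others has no effect on the analysis. At approximately one transfectant per 2,000 cells, a single routine cuvette should provide about 5,000 candidates.

We will pulse once with program X-001, allow six hours of recovery, and plate under selection for both the donor and the Cas12a construct. Because the rate is approximate, we will plate several dilutions and pick from plates where most wells remain empty. Each candidate's barcode will be sequenced, and mixed or duplicate isolates will be replaced. Doubling times will then be analyzed with clone as a random effect.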